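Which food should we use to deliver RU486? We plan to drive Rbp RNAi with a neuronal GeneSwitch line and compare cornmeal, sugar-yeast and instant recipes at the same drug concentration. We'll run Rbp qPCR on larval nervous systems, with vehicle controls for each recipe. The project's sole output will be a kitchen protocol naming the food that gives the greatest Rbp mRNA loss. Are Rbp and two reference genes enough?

Yes, they are. Extra measurements become necessary when you attribute a phenotype to Rbp. In larval motor neurons its knockdown also lowers unc-13, cac and Rim mRNA and clears about two-thirds of Unc-13A from active zones, so a functional claim calls for partner qPCR and staining, with any loss reported as a combined perturbation. Your output is a ranking of foods by Rbp mRNA loss, and partner levels would not change that ranking.

Split larvae from the same cross among the recipes, with and without drug, keeping density, temperature and exposure time equal. Collect at the same developmental stage and treat independent vials as your replicates. Confirm that your references, such as αTub84B and EF1α, are stable across diets and drug treatment.

Calculate efficiency-corrected Rbp expression relative to the geometric mean of the references, then divide each induced value by the vehicle mean for that food. Compare those ratios with their confidence intervals. Put the recipe that leaves the least Rbp mRNA in the protocol, choosing the easiest to prepare if they are indistinguishable.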